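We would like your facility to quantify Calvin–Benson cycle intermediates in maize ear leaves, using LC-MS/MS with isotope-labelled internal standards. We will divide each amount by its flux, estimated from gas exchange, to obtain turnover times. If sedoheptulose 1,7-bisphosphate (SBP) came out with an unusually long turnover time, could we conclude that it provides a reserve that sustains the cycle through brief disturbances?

Thank you for the outline. The customary concern with absolute amounts is ion suppression, which your internal standards handle. However, your calculation treats everything measured as a participant in one process. A readout with several possible sources overstates whichever one is given sole credit, especially if that source is minor. For example, T cells engineered to detect a viral protein can respond to loose virus particles as well as infected cells, so their output can exaggerate how well they recognise the cells.

Our instrument likewise reports an SBP signal whether or not it comes from the cycle. In maize, most of that signal remains unlabelled in ¹³CO₂, probably representing a disconnected pool or a compound that we cannot tell apart. Standards would disclose neither. Your turnover time could be several times too long, and the proposed reserve might be material that photosynthesis does not draw on.

Before interpreting SBP, we should determine how much of it labels in your plants. Please supply leaves with ¹³CO₂ at ambient concentration under growth light and temperature, freeze-clamp them unshaded from ten seconds to sixty minutes, and send unlabelled controls too. After confirming that the other intermediates label well, we will estimate active SBP as the total multiplied by one minus the unlabelled fraction at the plateau. Use that amount for the turnover time, or leave SBP out of the argument.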